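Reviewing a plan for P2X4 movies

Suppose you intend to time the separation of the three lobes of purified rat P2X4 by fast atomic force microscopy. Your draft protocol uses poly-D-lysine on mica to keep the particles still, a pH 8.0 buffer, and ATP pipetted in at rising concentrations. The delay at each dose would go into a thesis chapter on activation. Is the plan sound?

No. Under those conditions this channel can need minutes and high doses for a change it can make in seconds. Use the following procedure, whose advantage may come from pH and ATP delivery as well as the surface.

1. Treat uncoated mica for 30 minutes at room temperature with 1 M KCl and 10 mM Tris-HCl, pH 8.0, so that you can adsorb without polylysine.
2. Adsorb and image in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium so that the lobes separate widely.
3. Add 200 µM caged ATP, take a baseline and uncage with UV during scanning, which captures the start of the response.
4. Run UV alone to reveal any effect of the light.
5. Expect many particles to move. To manage blur, try two frames per second and average ten similarly oriented particles per time point.
6. Inspect single particles and unsymmetrized averages, because imposing symmetry or choosing only lobed particles can inflate the change.

Accept the movement, and take the chapter's timings from these movies.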